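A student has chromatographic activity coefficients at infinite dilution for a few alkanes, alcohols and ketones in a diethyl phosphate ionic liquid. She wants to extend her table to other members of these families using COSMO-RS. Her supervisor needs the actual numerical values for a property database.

Which level should she try first for alkanes?

She should try BP-SVP-AM1, the cheapest. It usually falls short, but BP-TZVP falls shorter, and BP-TZVPD-FINE overshoots roughly ten times.

Should that choice cover her whole table?

No. Bias depends on the family, and FINE generally serves alcohols, ketones and ethers best.

Since findings differ among labs, how can she verify her choices?

She should run all three levels, express the results per ion pair, and minimize the root mean square of ln(predicted/measured) within each family. Correct rankings can hide tenfold errors.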